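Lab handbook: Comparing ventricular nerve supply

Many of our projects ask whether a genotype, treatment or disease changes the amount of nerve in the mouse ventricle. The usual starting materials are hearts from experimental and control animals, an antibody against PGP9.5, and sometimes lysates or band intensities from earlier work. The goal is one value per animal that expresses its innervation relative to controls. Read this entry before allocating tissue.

A ventricular lysate is made by grinding a little nerve together with a great deal of muscle, and both contain PGP9.5 (UCHL1). Expect roughly three quarters of the band to come from cardiomyocytes even in healthy mice, with myocyte expression rising after infarction. The blot therefore cannot measure innervation, whatever the loading control.

1. Set aside tissue for sections before homogenizing. This matters most, because grinding destroys the evidence of which cells held the protein. For snap-frozen hearts, cryosection and post-fix a test piece to check that fibers are intact.
2. Stain for PGP9.5, cardiac troponin T and a second nerve marker. Troponin identifies myocytes, while tyrosine hydroxylase identifies sympathetic fibers and vesicular acetylcholine transporter identifies cholinergic ones.
3. Match region, depth and orientation, because each affects the density you see.
4. Set thresholds against myocyte staining in every group, and count only fiber-shaped profiles outside myocytes. Whole-field intensity would mix muscle back into the measurement.
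5. Divide fiber area by myocardial area, average within each heart, and divide by the control mean. The heart is the independent unit.
6. Report myocyte size, because hypertrophy lowers density without any fiber loss.
7. Inspect the masks for stray myocytes and confirm that the second nerve marker supports the result, since bright muscle can pass a threshold.
8. If you have only lysate, blot tyrosine hydroxylase against total protein. Call this sympathetic marker abundance, because expression per fiber can vary. Label any PGP9.5 band as total myocardial UCHL1.
9. Before relying on any bulk marker, establish its neuronal share with denervated or cell-specific knockout tissue. A clean band and a brain control do not reveal its cellular source.

The myocyte share rests on thin evidence from young adult mice of one strain, and the remainder may not all be neuronal. Do not assume it holds for atria, ganglia or exercised animals.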